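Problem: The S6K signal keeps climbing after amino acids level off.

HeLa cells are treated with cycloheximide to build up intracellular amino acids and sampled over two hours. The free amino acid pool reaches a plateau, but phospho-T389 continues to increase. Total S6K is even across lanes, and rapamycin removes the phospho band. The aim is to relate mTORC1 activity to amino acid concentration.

Possible cause: The cells may be running out of an mTORC1 inhibitor. The GATOR1 component NPRL2 is not replaced once translation stops, and its overexpressed, tagged form halves about every 15 minutes. Endogenous turnover may be slower, and the loss is not proven to drive activation.

Preferred fix: Drop cycloheximide. After 50 minutes of amino acid starvation, supply a warm, pH-neutral mixture, including glutamine, at normal medium levels. Hold glucose and dialyzed serum constant. Lyse at 10 minutes and compare phospho-T389/total S6K against mock-treated starved cells.

If the drug is essential: Sample treated and vehicle wells at 0, 5, 10, 15 and 30 minutes. Measure amino acids, phosphorylation and NPRL2, validating the antibody on depleted cells. Look for an interval when the first two rise while NPRL2 holds steady. If none exists, describe the result as an effect of blocking translation. Even within such an interval, REDD1 loss could contribute.

Checks that will not settle it: Rapamycin abolishes the signal under either explanation, emetine also prevents protein replacement, and NPRL3 remains stable while NPRL2 disappears.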